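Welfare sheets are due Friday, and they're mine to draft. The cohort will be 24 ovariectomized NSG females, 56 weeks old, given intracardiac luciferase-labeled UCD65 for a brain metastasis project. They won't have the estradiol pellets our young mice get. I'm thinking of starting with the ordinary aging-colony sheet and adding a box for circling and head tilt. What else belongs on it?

These mice need a full tumor sheet. Leaving out estradiol sounds protective from our work in young animals, but UCD65 grows in aged NSG females without pellets or ovaries. I should expect tumors outside the head in practically every mouse, and brain lesions in around four fifths. With no pilot in this host, I'm planning for widespread disease.

I'll add separate head and body imaging columns, read against tumor-free background. The humane endpoints will be systemic burden, 15% weight loss, neurological deficits, and difficulty eating or drinking.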